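A microbiologist whose software lists no resistance gene might reasonably assume that none is present. Yet a few substitutions can push a full-length, almost identical gene below the program's reporting score, where it stays hidden until someone requests the weaker hits. Define a good candidate too narrowly, and real ones vanish unseen.

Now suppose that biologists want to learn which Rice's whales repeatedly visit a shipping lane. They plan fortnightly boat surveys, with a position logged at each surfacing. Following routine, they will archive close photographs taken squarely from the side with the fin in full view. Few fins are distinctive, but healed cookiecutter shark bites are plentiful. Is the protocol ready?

Once again, a narrow definition decides what anyone gets to inspect, so unconventional evidence will be missed. The archive rule is the reporting score, and a slanting view of a scarred back is the overlooked gene. A regular visitor could be recorded as several occasional ones, understating its exposure to ships.

The protocol needs amending, because healed bites are dents that can be easier to see obliquely. Shading is probably responsible, and the benefit has yet to be measured. The team should save every frame with readable features, whatever the angle or range, and judge scar photographs on focus and contrast. Angle and fin visibility belong in a separate score, used only for matching fins.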